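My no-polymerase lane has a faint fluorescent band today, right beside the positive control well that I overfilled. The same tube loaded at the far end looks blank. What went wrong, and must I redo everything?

Almost certainly some positive control spilled into the neighbouring well. The same tube is blank at the far end, so your negative control is fine and you needn't redo the reactions.

Use the distant lane as your negative and note the spill. If you need numbers from the overfilled lane or its other neighbour, or a clean figure, rerun the leftovers. Load a little less, leave an empty lane beside the positive, and load it last.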